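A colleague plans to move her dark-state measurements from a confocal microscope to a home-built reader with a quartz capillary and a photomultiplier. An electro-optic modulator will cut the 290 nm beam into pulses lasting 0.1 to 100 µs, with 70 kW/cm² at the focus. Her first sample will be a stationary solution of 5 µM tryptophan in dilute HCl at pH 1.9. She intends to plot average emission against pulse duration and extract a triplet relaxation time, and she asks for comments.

The optics are reasonable, but the sample recipe needs changing. At this acidity and irradiance, unbuffered tryptophan does more than dim as its dark states fill. Its averaged signal drops within 200–300 ns and then grows from about 0.5 to 10 µs. That growth occupies the same time range as triplet relaxation, so a decay-only fit could miss the triplet or assign it the wrong time. A capillary and a different detector offer no protection, because the behavior belongs to the solution.

The most plausible cause is that excitation lowers the pKa, turning the weakly emitting cation into the brighter zwitterion. Whatever the cause, HEPES suppresses the growth, even though pH 1.9 lies far below its normal buffering range. A fraction of a millimolar is too little, while 40 mM leaves a negligible rise and also reduces the early drop.

If she needed low buffer, she would have to model both protonation forms in their ground and excited states. Nothing here requires that. She should add 40 mM HEPES, titrate to pH 1.9 with HCl, and then fill the capillary.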